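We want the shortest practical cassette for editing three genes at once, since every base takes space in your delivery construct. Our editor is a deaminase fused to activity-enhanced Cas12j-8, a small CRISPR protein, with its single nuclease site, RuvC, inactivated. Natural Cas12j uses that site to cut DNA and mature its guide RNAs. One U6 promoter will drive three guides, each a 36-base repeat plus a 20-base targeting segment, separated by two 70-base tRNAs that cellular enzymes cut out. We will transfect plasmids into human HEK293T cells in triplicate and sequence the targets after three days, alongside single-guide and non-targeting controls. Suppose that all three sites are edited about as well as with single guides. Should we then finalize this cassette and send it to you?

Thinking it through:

Three repeats and three targeting segments come to 168 bases. The two tRNAs add 140, making up about 45% of the 308-base array. Since length is the goal, I need to know whether they earn that space.

Once U6 makes the transcript, RNase P and RNase Z should excise the tRNAs and release three guides. Incomplete cutting could leave one guide scarce, and the three could compete for a limited supply of editor. But if every site is edited about as well as with a single guide, neither effect is large enough to matter under these conditions. The repeats could also recombine during plasmid propagation, though three short copies are normally manageable in cloning strains.

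What would happen to the transcript without the tRNAs? Inactivating RuvC should remove the protein's own processing, but the RNA would still be surrounded by human nucleases for three days of continuous expression. The editor can still bind each repeat and shelter the neighboring targeting segment, while exposed RNA gets cut and trimmed. That could leave usable guides. Each transcript need not yield all three, because different copies could supply different guides. An editor bound to an uncut array might also pair with its target despite the extra RNA. So losing self-processing does not establish that tRNAs are required.

I cannot say whether those routes would be efficient enough, particularly for the middle guide, but they are plausible. None of the planned controls tests them. The supposed result would look identical whether the tRNAs were essential or simply 140 wasted bases.

I would not finalize yet. I am confident that this result would show a working cassette, but there is a real risk that it is longer than necessary. Add the 168-base tRNA-free array to the same triplicate transfection, keeping the promoter, guide order and editor unchanged. If it edits all three sites comparably, send that version, and otherwise send the one with tRNAs.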